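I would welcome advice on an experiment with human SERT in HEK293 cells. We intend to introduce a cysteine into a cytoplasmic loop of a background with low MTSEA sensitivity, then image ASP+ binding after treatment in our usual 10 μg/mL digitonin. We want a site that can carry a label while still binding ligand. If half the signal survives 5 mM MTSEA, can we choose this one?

That result would not yet justify choosing it, because the surviving signal could come from transporter that never reacted. For rat SERT S277C/X5C in HeLa cells, 10–15 μg/mL digitonin lets 5 mM MTSEA remove only about half of binding, whereas 25 μg/mL allows complete inhibition. Your protein, position and cells differ, so establish your own detergent dose.

1. Prepare the mutant and its parent lacking the new cysteine at your present digitonin dose and two higher ones, such as 10, 25 and 40 μg/mL. This comparison matters most, since extra reagent alone may not overcome poor access.

2. At each dose, apply 1 μM to 5 mM MTSEA with the detergent for five minutes at 22 °C, then wash. Include wells without MTSEA.

3. Add 10 μM ASP+ for five minutes and wash rapidly three times. Measure binding, since thorough permeabilization undermines uptake.

4. Quantify membrane fluorescence, leaving out the cell interior. Subtract the signal obtained with 10 μM fluoxetine, and divide by the corrected signal from MTSEA-free cells at the same detergent dose.

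5. Select the lowest digitonin dose that gives maximal inhibition while preserving specific binding. If inhibition is still growing at the highest dose, you have not yet found its limit.

6. At the selected dose, calculate k = ln(2)/(t × IC50), using 300 seconds and a molar IC50. Compare mutant and parent at that one dose, since detergent affects access. Much faster inhibition of the mutant ties the effect to your cysteine.

If more detergent eliminates the remaining binding, reject the site for your purpose. Choose it as a site that retains binding after modification only when inhibition levels off short of completion with both increasing digitonin and increasing MTSEA.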